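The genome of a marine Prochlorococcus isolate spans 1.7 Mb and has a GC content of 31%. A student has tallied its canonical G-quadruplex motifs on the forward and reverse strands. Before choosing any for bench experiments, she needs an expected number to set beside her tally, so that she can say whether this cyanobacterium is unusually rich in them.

The customary expectation comes from shuffling the entire genome, which wrongly assumes guanine is evenly spread. Suppose one-tenth of the DNA is G-rich enough to yield chance motifs at thirty times the well-mixed rate. That tenth alone supplies 0.1 × 30 = 3 times the predicted total.

The expectation must therefore be built neighborhood by neighborhood. Confine dinucleotide-preserving shuffles to 1-kb segments, join them in their original order, and recount, repeating 1,000 times. Her tally indicates enrichment only if it lies in this distribution's upper tail. Expect most genome-wide enrichment calls to fail here.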